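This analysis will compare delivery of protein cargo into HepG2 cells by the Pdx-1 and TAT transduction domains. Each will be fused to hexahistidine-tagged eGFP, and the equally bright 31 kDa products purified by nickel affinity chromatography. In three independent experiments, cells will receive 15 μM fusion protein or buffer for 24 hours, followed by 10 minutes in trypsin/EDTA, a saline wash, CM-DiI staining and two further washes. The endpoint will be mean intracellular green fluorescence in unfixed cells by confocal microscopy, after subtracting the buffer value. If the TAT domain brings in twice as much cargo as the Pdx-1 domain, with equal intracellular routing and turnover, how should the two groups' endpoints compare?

Let's write each reading as cell background plus delivered eGFP times its brightness. Subtracting the buffer group removes autofluorescence and any shared CM-DiI bleed-through. The proteins are equally bright and the same size, so what remains should scale with the amount inside.

Could eGFP get in without help? At 15 μM for 24 hours, some will enter by fluid-phase pinocytosis, and buffer wells won't subtract that. Let's call Pdx-1-driven uptake 1, TAT-driven uptake 2, and unaided uptake b. Our ratio becomes (2 + b)/(1 + b). If b is a tenth, we get about 1.9, and at a quarter we get 1.8. To drag the ratio down to 1.5, unaided entry would have to equal everything the Pdx-1 domain contributes. But eGFP is a hydrophilic protein with little affinity for membranes, whereas these cationic domains concentrate cargo on the cell surface for uptake. We would expect b to be a small fraction. An eGFP-only group would measure it, but its absence is unlikely to change this comparison.

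Could we be counting protein stuck to the outside? These domains do cling to surface glycosaminoglycans, but ten minutes of trypsin cuts the exposed basic peptides and surface proteins, washes follow, and confocal sections separate the interior from the rim. Keeping the cells unfixed also avoids redistribution of surface protein during fixation. Little of that error should survive.

What about eGFP dimming in acidic endosomes, or being degraded? That could remove a good deal of signal, but with equal routing and turnover, both groups lose the same fraction and it cancels in our ratio.

So we should expect the TAT group's buffer-subtracted fluorescence to be about twice that of the Pdx-1 group, perhaps marginally less, at identical, unsaturated imaging settings. That ratio describes total internalised cargo, including what remains in endosomes.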